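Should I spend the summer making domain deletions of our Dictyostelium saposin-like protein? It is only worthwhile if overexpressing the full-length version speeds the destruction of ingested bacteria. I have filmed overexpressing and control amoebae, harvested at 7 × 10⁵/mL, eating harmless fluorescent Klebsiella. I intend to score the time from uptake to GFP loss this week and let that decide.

Don't drop the project over those movies. Controls that sparse destroy Klebsiella in 3–5 minutes, so a useful protein could look inactive. Repeat the comparison with the control slowed by growth to 2–5 × 10⁶/mL, which can give a half-life near 17 minutes. This may not transfer to every strain, so use controls alone to find the lowest density giving a 15–20 minute median with normal feeding and motility. Then harvest both lines at that density, closely matched. Make the deletions if the overexpressor is reproducibly faster, and assay them likewise.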